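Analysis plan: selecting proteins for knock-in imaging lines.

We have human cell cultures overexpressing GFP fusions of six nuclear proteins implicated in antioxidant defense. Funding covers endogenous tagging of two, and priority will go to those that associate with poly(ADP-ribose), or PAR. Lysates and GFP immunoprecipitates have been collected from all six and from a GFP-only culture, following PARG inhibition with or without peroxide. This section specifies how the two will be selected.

The customary ranking would use co-precipitated PAR. However, an overexpressed stress response protein can suppress PAR formation, as CHD6 does, so a real binder could rank last. Blocking degradation cannot compensate.

We will therefore first compare PAR induction in total lysates against GFP alone. If any candidate suppresses it, selection will instead use fresh, untreated extracts incubated with immobilized biotin-PAR, followed by GFP immunoblotting. Candidates qualify by appearing on PAR beads and not on biotin-only beads. A run counts only if a known binder is recovered and free GFP is not.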